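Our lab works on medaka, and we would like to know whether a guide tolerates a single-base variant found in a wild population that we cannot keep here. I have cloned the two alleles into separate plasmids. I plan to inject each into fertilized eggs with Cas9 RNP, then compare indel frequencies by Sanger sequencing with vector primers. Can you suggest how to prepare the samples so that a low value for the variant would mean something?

Ordinarily you would lyse the embryos whole, but that mixes nuclear plasmid with cytoplasmic copies that probably never get edited. Both alleles could then appear resistant. Purify nuclei instead. This advice rests on limited zebrafish work and is untested in medaka, so the amounts are starting points.

Inject 10 pg of plasmid, then separately inject about twice your genomic RNP dose, keeping it equal for both alleles. Dechorionate and wash 20 embryos, and crush them in 20 µL of ice-cold 125 mM NaCl, 5 mM MgCl₂, 100 mM glycine and 20 mM HEPES, pH 7.6. Centrifuge at 4°C for 8 minutes at 10,000 × g, reserving the supernatant. Suspend the pellet in 200 µL of buffer, underlay 200 µL of 1 M sucrose in PBS, and spin for 8 minutes at 5,000 × g. Repeat the cushion, digest the nuclei with proteinase K, heat-inactivate, amplify and run TIDE.

Before trusting a low variant score, confirm that the matching plasmid and your strain's chromosomal site are both edited in the same nuclei. The reserved supernatant should show less plasmid editing.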